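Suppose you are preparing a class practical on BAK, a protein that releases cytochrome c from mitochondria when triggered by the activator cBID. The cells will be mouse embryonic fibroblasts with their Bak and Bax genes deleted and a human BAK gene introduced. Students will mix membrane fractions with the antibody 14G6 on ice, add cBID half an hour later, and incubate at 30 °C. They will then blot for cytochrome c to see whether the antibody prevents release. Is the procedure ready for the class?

**1. The natural first choice is to bind the antibody on ice, as written. Is that right for these cells?**

Yes. Ice causes trouble when the target is mouse BAK, which in fibroblast membranes needs a 30 °C pre-incubation for 14G6 to bind and block it efficiently. These cells come from a mouse, but their only BAK is the human protein. In fibroblast membranes, 14G6 blocks human BAK after pre-incubation on ice, so the procedure suits its target.

**2. What should each student do?**

First, permeabilize the cells, collect the membrane fraction, and divide it into four 50 µL portions on ice.

Second, add 5 µg of 14G6 to two portions, giving 0.1 mg/mL, and add the same volume of buffer to the other two. Leave all four on ice for 30 minutes.

Third, add cBID to one tube with antibody and one without. The order matters because 14G6 binds resting human BAK and no longer binds once the protein has been activated.

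Fourth, incubate the four tubes together at 30 °C for the release reaction.

Finally, spin down the membranes and blot each pellet and supernatant for cytochrome c. Protein in the supernatant has escaped from the mitochondria, while protein in the pellet has been retained.

**3. How should the class read the blot?**

The tube with neither addition shows background leakage, and the tube with antibody alone shows whether the antibody preparation disturbs the membranes. The tube with cBID alone shows how much cytochrome c uninhibited BAK releases. Students should compare the tube containing both antibody and cBID with that one. If more cytochrome c stays in the pellet when the antibody is present, they can conclude that 14G6 has inhibited human BAK. Run the practical as planned, with the antibody step on ice.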